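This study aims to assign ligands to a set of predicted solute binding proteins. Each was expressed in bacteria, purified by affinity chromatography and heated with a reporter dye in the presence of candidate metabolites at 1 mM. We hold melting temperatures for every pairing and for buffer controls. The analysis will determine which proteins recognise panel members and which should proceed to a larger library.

Unresponsive proteins will be classed as unresolved, because they may retain host metabolites. Each will be dialysed against four successive buffer changes with strong agitation, then retested on the original panel before any expansion. A true ligand can give no shift at millimolar concentration, yet give about 10 °C after this treatment. We will therefore strip even though equilibrium theory predicts that excess ligand should stabilise occupied protein. Carryover is an inferred explanation of unknown frequency, so we will report each protein's shifts before and after dialysis.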